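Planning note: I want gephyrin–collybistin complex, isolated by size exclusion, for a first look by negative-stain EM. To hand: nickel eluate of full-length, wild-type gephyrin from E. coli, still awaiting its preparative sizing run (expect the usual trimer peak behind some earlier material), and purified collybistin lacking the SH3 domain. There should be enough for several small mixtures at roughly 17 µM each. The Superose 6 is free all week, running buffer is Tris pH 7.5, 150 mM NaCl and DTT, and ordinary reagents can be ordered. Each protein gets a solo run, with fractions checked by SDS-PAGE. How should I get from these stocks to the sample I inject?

Collybistin lacking its SH3 domain is already relieved of autoinhibition, so no activating partner should be needed. Gephyrin from E. coli lacks eukaryotic regulatory phosphorylation, and the near-physiological, reducing buffer gives no obvious reason for binding to fail. The consequential choice comes earlier, when the gephyrin sizing fractions are pooled.

Habit would keep the trimer and discard everything ahead of it as aggregate. Yet gephyrin is a scaffold whose G domain trimerises and whose E domain can dimerise, allowing trimers to join into larger assemblies. The earlier material may therefore include functional oligomers. Collybistin binds the E domain region, so oligomeric state could alter its site or supply the avidity needed to survive dilution on a column. Mixing at 17 µM does not guarantee that survival. The early material could equally be misfolded, but elution position and SDS-PAGE cannot settle this, and keeping only trimer risks discarding the form that binds best.

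There is enough protein for several mixtures and a free column, so comparing the forms directly costs little. Crosslinking at the outset is less attractive, because it could trap nonspecific clusters that would be hard to recognise in stain.

The nickel eluate should be sized in running buffer, with the trimer and the soluble earlier gephyrin kept as separate pools. Each pool is brought gently to concentration, mixed with collybistin at about 17 µM of each monomer, incubated for roughly thirty minutes, spun briefly and injected in a small volume. Each pool also gets its own solo run at matching load. Binding should be judged by collybistin moving into gephyrin fractions on the gels, relative to collybistin alone, including fractions near the void, where a large complex might produce no visible peak shift.

Whichever mixture shows clear co-elution goes fresh onto grids, beside its gephyrin-only counterpart. If both do, the better-resolved peak goes first. If neither does, dissociation on the column becomes the leading suspect, and the mixtures should be repeated with mild crosslinking in HEPES instead of Tris.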